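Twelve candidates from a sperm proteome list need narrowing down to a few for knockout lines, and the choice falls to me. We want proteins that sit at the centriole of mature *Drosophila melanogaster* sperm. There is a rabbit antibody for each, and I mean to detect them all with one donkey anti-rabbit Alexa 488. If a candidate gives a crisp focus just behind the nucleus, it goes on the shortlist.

One shared secondary could make all twelve look like hits. Most goat and donkey IgG conjugates produce a focus at the nuclear base of mature fly sperm with no primary involved. I could spend months making knockouts on the strength of the detection reagent alone. Trading donkey for goat, or green for red, wouldn't reliably help.

I'll run the screen with a chicken IgY or alpaca VHH anti-rabbit, since these avoid that background. Alongside it, I'll process a slide with only that secondary and a slide with no antibodies, keeping exposures the same. The cells to inspect are the mature sperm. Dark centrioles in spermatocytes or early spermatids can't vouch for them.

Each primary then needs its own check, for example against matched nonimmune rabbit IgG, because a clean secondary can't certify twelve different antibodies. I also can't assume the new conjugate detects primaries efficiently here, so candidates without signal stay in reserve. The knockout effort goes to those that show a focus with IgY or VHH while their controls show none.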